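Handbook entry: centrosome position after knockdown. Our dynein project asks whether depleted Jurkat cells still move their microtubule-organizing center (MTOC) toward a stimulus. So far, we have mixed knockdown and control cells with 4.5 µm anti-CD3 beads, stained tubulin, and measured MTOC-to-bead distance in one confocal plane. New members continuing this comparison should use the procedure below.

Stimulate on flat glass. Jurkat cells can efficiently engulf these beads, and an internal bead may sit beside the MTOC without any surface synapse. Our existing distances therefore show only proximity. Uptake frequency is poorly documented, so return to beads only if membrane-stained z-stacks show it is rare.

1. Coat chambers with 25 µg/ml anti-mouse IgG for one hour at 37°C, making a surface cells cannot swallow.
2. Give cells 1 µg/ml mouse anti-CD3 for 20 minutes on ice, which delays signaling.
3. Stimulate in the chambers for 15 minutes at 37°C. Fix with warm 4% paraformaldehyde to preserve microtubules.
4. Stain with phalloidin and rabbit anti-tubulin, because anti-mouse secondaries would bind the anti-CD3.
5. Collect z-stacks at roughly 0.2 µm steps. Score every cell in random fields, at least 70 per condition, to avoid selection bias.
6. Require an MTOC both centered and at the glass in xz and yz, since one view can mislead.
7. Set cutoffs from cells on non-activating adhesive glass. Report MTOC height divided by cell height, because spreading flattens cells.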